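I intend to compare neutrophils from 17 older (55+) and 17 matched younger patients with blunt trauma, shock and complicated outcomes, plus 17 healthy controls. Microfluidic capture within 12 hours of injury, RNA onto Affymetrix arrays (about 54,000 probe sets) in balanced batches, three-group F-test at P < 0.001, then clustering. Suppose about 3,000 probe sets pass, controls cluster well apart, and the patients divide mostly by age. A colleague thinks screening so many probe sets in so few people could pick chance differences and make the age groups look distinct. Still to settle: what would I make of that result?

The obvious reading is that severe injury changes neutrophil expression, with different patterns in older and younger patients. Chance selection could undo that if false positives made up much of the list, since clustering reuses the same samples. But 54,000 tests at P < 0.001 should yield roughly 54 false positives, about 2% of 3,000, which is too few to plausibly drive the clustering. Many real hits will reflect injury alone, so a direct older-versus-younger contrast will identify which differ by age, but the clustering is free to mix the patients and mostly doesn't. The reading holds: injured patients differ strongly from controls, and their early neutrophil profiles differ with age.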